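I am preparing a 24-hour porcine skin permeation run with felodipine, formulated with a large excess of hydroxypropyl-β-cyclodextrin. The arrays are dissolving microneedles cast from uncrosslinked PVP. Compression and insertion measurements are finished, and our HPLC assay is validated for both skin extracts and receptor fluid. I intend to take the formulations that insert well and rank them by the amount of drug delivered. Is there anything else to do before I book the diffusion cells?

Go ahead and rank them by delivery as planned. Concentrated hydroxypropyl-β-cyclodextrin is a concern with crosslinked Gantrez/PEG hydrogel needles, which should come out whole but can shed their tips during a day under such a reservoir. Your needles are designed to dissolve in the skin, so material left behind is intended and there is no intact removal to test. Confirm that they dissolve, maintain sink conditions, and assay the receptor fluid, skin and remaining backing. Then compare the fraction of felodipine delivered across replicate cells.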